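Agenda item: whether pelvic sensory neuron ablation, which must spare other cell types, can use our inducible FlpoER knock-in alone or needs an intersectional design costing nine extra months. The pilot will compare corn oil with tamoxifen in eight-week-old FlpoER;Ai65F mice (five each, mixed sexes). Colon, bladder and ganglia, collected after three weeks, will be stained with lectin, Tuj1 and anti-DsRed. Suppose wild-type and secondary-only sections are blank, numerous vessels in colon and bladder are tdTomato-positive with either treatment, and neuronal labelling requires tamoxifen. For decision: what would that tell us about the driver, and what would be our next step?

Neuronal labelling that requires tamoxifen shows that the inducible switch works in those cells. The vascular signal appears with oil as well, which suggests that FlpoER is expressed in vessels and recombines there without ligand. If so, an ablation would damage the colon and bladder vasculature, and the nine months would be justified. That reading, however, depends on the signal being caused by Flp.

Blank wild-type sections exclude autofluorescence and off-target anti-DsRed binding and, if stained identically, bleed-through from the lectin. Blank secondary-only sections exclude nonspecific secondary binding. Tamoxifen carried over to the oil group is unlikely, since it should label some neurons too. The vessels therefore very probably contain real tdTomato.

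But wild-type mice differ from the experimental animals at two loci, lacking both driver and reporter, while the oil and tamoxifen groups carry both. No comparison shows what Ai65F does alone. Its strong promoter is held back by a stop cassette, and any tissue-dependent expression past that cassette could become visible after antibody amplification. This would label vessels under either treatment while leaving neuronal labelling dependent on tamoxifen, exactly as a leaky driver would. The consequences are opposite, because background belonging to the reporter would not follow the driver into a cross with a separate ablation allele.

The pilot would thus establish inducible neuronal recombination but leave vascular driver activity unresolved. The next step is to stain colon and bladder from a few age-matched Ai65F mice lacking FlpoER, ideally littermates, alongside the pilot sections with identical imaging settings. If their vessels are blank, the signal depends on the driver, and the intersectional design is warranted. The same follows if they show clearly fewer labelled vessels than mice carrying both alleles. If labelling matches in extent and intensity, the reporter accounts for it, and work should proceed with FlpoER alone. The nine months should be committed only after that comparison.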